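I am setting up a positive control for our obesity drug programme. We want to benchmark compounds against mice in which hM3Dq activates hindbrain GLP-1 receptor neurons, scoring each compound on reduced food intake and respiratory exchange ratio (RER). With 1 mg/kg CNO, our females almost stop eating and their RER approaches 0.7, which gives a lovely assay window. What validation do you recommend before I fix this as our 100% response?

Validate the CNO dose before fixing the scale. Part of that large window could be torpor-like suppression from overdriving the neurons. If so, your benchmark would reward compounds that chill mice and slow their metabolism, while useful appetite suppressants would look weak.

Allow three days for acclimation and three for baseline recording at a documented room temperature. Step down through 1, 0.3, 0.1 and 0.03 mg/kg, with a vehicle session and the order randomised between mice. Take thermal images before dosing, then at 2 and 24 hours. Convert gas readings in ml/h to kcal/h with (3.941 × VO2 + 1.106 × VCO2)/1000, and review each hour for transient drops.

Define your reference response at the lowest dose that reliably cuts intake without lowering temperature or expenditure, even if the window shrinks. Monitor both in the compound groups as well.

As little as 0.03 mg/kg may suffice, though that guidance derives from males and different neurons. If your titration finds no such dose, this preparation cannot serve as an appetite-specific standard.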